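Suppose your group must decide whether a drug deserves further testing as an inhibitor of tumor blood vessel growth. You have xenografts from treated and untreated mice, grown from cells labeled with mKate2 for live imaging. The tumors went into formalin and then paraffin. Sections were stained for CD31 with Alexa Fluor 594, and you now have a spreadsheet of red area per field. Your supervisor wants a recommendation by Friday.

Before you recommend anything, ask which cells made those pixels. You may expect the label to have died in processing, but mKate2 can still fluoresce in a dewaxed section without any antibody or retrieval. A Texas Red filter accepts it along with your CD31 dye.

Your spreadsheet may therefore describe vessels plus tumor cells. Vessels occupy little of a tumor, so the overestimate could be severalfold. Worse, a drug that merely kills labeled cells would seem to remove vessels, and you would advance it for the wrong reason.

The evidence for survival is qualitative and comes from mouse airway, so check your tumors. Mount a dewaxed section with only DAPI, and compare it at identical settings with an unlabeled tumor that was treated and processed alike. Look for filled red cell bodies.

If they are there, stain fresh sections for CD31 with Alexa Fluor 647, because no threshold separates signals of similar brightness. Confirm that reporter-only tissue scores almost zero in that channel. Then recalculate vascular area and make your recommendation.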